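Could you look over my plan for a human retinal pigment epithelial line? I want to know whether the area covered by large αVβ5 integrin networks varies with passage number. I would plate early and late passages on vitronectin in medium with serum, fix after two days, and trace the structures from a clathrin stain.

Vitronectin and clathrin tracing are customary, but both risk missing networks. In serum-grown mouse myoblasts, networks take one to three days on fibrillar collagen I and up to about ten on vitronectin, although that comparison is not like for like. Roughly four-fifths of their area has no clathrin.

Your cells also form networks, but check their timing. Plate one batch without β5 overexpression equally on both coatings, and count network-bearing cells at 24, 48 and 72 hours. Choose the coating and day from those counts, then trace αV and stonin1 and quantify clathrin separately.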